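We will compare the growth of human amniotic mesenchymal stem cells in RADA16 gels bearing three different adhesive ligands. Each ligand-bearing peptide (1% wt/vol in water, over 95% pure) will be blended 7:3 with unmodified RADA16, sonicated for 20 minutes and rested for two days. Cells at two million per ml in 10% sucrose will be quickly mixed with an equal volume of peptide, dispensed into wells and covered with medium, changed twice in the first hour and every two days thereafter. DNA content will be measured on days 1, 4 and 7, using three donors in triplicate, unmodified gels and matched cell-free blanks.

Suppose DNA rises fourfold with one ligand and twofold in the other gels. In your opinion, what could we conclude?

RADA16 solutions are acidic, so embedding could kill some cells. Could unequal survival explain the difference? All groups share the same brief exposure, sucrose protection and prompt medium changes, which limit that injury to the start. Growth measured from each gel's own day 1 value largely removes any initial loss, and DNA doubling even in the unmodified gel shows that the material supports growth. Matched blanks account for peptide background.

If the pattern holds across the three donors, you can conclude that this ligand supports greater net cell growth, about two population doublings against one over six days, while the other two offer no detectable advantage over plain RADA16.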